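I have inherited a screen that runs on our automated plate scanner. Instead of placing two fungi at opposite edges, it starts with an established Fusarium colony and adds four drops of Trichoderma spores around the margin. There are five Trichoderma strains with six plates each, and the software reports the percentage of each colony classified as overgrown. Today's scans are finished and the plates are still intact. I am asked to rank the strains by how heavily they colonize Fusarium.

The scanner only classifies the top of the colony. Trichoderma creeping along the agar underneath would score nothing, and a thick mat could score the same as a thin one. I need a measure that includes the full depth.

I will collect everything within each Fusarium outline, down to the layer touching the agar, and leave outside growth behind. A plug could miss patches between the drops. Each harvest gets weighed, frozen and homogenized before I extract a weighed portion.

Then I will run absolute qPCR with Trichoderma-specific primers for a target present once per genome in all five strains. Fusarium-only DNA must stay negative. Tenfold standards give Cq = a + b × log10(copies), so N = 10^((Cq − a)/b). My colony total is N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). I will compare log10 totals with plates as replicates, noting sporulation because spores contribute DNA.

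There is too little evidence to correct scanner scores with a fixed factor. Plotting copies against coverage will show me how well they agree here.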